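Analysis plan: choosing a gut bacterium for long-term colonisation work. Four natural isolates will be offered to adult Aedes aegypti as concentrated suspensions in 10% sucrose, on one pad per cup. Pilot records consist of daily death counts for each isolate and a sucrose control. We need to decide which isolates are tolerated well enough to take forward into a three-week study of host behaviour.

The customary analysis would reject isolates that shorten life relative to sucrose, but that confounds infection with lack of clean water, which only the controls have. The penalty can range from a few days to nearly two weeks depending on strain, so a usable isolate could be discarded. Those sizes rest on little evidence and cannot serve as corrections to the pilot.

Selection will therefore use a new cohort. Half the cups in every treatment, including controls, will have continuous sterile water on a second, well-separated pad. The rest will have none. Sugar pads will share one renewal schedule, and exposed cups will receive no clean sugar.

We will calculate each treatment's median survival with water minus its median without, and test the isolate-by-water interaction in a survival model accounting for cup and, across repeats, cohort. Guts from spare cups will be plated at 24 to 48 hours and again later, since lower intake or clearance could mimic tolerance.

Both conditions will be reported separately. Isolates will advance if watered hosts remain colonised and survive comparably to watered controls.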